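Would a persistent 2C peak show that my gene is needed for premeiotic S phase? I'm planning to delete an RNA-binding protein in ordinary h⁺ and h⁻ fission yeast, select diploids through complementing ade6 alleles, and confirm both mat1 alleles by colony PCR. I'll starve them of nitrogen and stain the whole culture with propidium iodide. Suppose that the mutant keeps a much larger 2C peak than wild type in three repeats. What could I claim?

Best answer: Look at what your checks establish about individual cells. A test on pooled material can show that two ingredients are present somewhere without showing that each cell has both. If a process needs them together, cells lacking either will stay put, and their inactivity is easily credited to the mutation. Repeating the experiment can simply reproduce the mixture.

The two ingredients here are the P and M mating types. Diploids selected through ade6 include cells expressing just one, as well as cells that mate, probably because the mat1 locus can still switch. Your PCR would show both bands regardless. Single-type cells should remain at 2C whether or not your protein matters for replication, while mated cells distort the higher peaks. You could therefore claim a different DNA profile, but not yet a requirement for S phase. The distinction has consequences: mei2Δ diploids, long regarded as unable to enter S phase, do replicate once this heterogeneity is controlled.

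To make the stronger claim, construct the deletion in both a mat1-P H1Δ17 and a mat1-M H1Δ17 parent, neither of which switches. Each mat1 allele needs its own linked antibiotic marker, with a third for your deletion. Select diploids on both antibiotics and work from fresh colonies. Add map3 and mam1 fluorescent reporters to check that starved cells turn on both programs, and run mei3Δ as the arrest control. If those cells still stay at 2C, you have good evidence for a block.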